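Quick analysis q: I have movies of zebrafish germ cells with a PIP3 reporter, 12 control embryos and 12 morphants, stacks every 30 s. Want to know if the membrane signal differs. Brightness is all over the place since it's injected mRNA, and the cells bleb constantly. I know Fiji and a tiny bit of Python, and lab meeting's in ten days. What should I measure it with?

Use Fiji to measure the background-subtracted membrane-to-cytoplasm ratio in each cell, then compare one average per embryo. The ratio largely cancels differences in injected dose, and a short macro is realistic in ten days.

1. Blind the filenames and choose about three cells per embryo at matched stages, excluding saturated or barely visible ones. Take five to ten evenly spaced frames per cell.
2. Use the slice through the middle of the cell, since maximum projections distort the ratio. Subtract background measured in nearby tissue.
3. On a duplicate, apply a Gaussian blur with sigma 1 pixel, an Otsu threshold, Fill Holes and Analyze Particles. Outlining each frame afresh handles the changing shape.
4. Shrink the outline by about 0.5 to 1 µm using Enlarge with a negative value, then XOR it with the original in the ROI Manager to make a membrane band. Sample cytoplasm further inside, avoiding the nucleus, and measure both on the unblurred image.
5. Average frames within cells, then cells within embryos. Plot the 12 values per group and report the difference with its confidence interval and a Welch's t-test.

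Build this with the macro recorder on two embryos per group, check the outlines by eye, then freeze the settings and run the rest. If thresholding fails, try Cellpose for the masks. If you're still struggling by day four, draw three to five pixel wide line scans across the membrane by hand, which is fine for lab meeting.

Blebs are the main trap, because fresh ones fill with cytoplasmic reporter and retracting ones have crumpled, brighter membrane. Measure bleb-free stretches separately in a subset to see whether any difference holds. Also plot the ratio against cytoplasmic brightness, since high expression can flatten it, and compare overlapping brightness ranges if there's a trend.

For your next injections, add a red membrane marker so you can distinguish more PIP3 from more membrane.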